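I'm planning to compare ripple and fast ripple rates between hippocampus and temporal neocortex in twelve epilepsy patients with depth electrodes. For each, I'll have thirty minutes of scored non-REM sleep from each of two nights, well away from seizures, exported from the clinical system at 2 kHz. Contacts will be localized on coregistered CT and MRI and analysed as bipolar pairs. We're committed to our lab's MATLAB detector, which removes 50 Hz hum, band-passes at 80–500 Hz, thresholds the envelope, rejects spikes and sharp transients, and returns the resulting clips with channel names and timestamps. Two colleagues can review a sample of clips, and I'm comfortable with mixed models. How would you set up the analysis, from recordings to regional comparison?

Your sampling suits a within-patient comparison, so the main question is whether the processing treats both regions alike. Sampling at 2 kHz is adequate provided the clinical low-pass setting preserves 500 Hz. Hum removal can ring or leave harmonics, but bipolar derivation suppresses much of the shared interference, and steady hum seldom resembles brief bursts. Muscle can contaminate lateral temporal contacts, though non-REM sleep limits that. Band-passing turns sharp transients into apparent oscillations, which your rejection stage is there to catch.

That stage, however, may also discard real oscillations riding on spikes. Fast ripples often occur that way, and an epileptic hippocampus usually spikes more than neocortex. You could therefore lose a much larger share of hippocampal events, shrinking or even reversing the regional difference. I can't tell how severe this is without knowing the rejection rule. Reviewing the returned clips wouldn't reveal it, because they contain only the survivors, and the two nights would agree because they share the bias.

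The survivors need questioning too. Does passing an 80–500 Hz filter mean that an event's own frequency lies in that band? A brief burst has a broad spectrum, so strong gamma near 70 Hz could cross threshold, and as a true oscillation it would survive spike rejection. Its filtered clip would then look like a slow ripple. I can't tell how often this happens, but the regions need not be affected equally.

I would run the detector unchanged, then use its timestamps to retrieve a second of wideband signal per event. Find each time-frequency peak, searching from about 60 Hz to stay above the hum, and label it gamma below 80 Hz, ripple up to 250 Hz, or fast ripple above that. Have your colleagues mark some continuous stretches blind to estimate losses on spikes. For each band, fit negative binomial counts with region, night and onset-zone status, a log-duration offset, and patient and channel random effects. Report all three regional rate ratios.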